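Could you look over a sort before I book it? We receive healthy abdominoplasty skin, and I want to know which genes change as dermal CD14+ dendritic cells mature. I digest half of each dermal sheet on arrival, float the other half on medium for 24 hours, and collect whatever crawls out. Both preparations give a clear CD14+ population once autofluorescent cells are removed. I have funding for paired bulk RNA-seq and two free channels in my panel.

The usual choice is to sort all CD14+ cells, but that compares a mixture with one of its components. Your digest holds CD1c− macrophages, which stay in tissue, and CD1c+ dendritic cells, which crawl out. Macrophage genes would seem to switch off with maturation.

Give a free channel to CD1c and **sort CD14+CD1c+ cells from both halves**.

1. Digest with a type IV collagenase tested to spare your markers.
2. Gate live CD45+HLA-DR+CD3−CD19− singlets, removing autofluorescent and XCR1+ cells.
3. Draw the double-positive gate using each preparation's own fluorescence-minus-one controls. Keep dim positives, since culture lowers CD1c slightly.
4. Pilot the yield, which will be low, and save the digest's CD14+CD1c− cells as a reference for spotting contamination.
5. Confirm maturation with CD80 and CD86, without gating on either.

Findings differ between labs, so check that CD1c− cells remain in your floated dermis and stay CD1c− when cultured alone for a day. Even with matched gates, digestion can shrink the contrast, and culture has effects besides maturation.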